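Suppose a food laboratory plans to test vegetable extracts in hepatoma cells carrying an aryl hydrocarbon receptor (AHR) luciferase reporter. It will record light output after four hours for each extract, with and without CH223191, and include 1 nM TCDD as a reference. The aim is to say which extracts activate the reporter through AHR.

Write the signal above background as A + N, where A requires AHR and N does not. If the antagonist removes a fraction f of A and affects nothing else, the remaining signal is (1 − f)A + N. That remainder equals N only when blockade is complete or A is zero.

The TCDD control cannot supply f for another agonist. In four-hour hepatoma assays, CH223191 inhibits 1 nM TCDD, whereas f can be near zero for the AHR agonist SU5416 at 100 nM. Whether dose saturation or ligand selectivity explains this is undecided. Results also vary by laboratory, and extracts may or may not behave similarly, so check each in your cells.

Test the working concentration and several dilutions with and without 10 µM CH223191, including antagonist-alone and viability controls. Where inhibition is clear and nontoxic, use the antagonist at that concentration.

Where it stays weak, remove A directly by using AHR-deficient cells, and compare them with AHR-restored cells, each against vehicle. Credit the extract's activity to AHR if only the restored cells respond.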